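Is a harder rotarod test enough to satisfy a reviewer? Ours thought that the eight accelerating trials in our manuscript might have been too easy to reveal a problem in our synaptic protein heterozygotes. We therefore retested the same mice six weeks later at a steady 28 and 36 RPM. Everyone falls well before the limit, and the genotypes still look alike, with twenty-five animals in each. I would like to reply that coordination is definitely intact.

Raising the speed leaves one explanation open, which is that your mice learned the rod during those eight trials. Skill carries over between protocols, and heterozygotes with a real deficit may improve more than controls, enough to draw level even on a demanding test. A large sample does not remove that bias.

The best reply would be the same steady speeds in age-matched mice that have never been on a rod. If you have none, challenge your cohort with something new, such as rapid reversals of direction. Rerun the familiar protocol within a few days, so you can tell unmasking from decline with age. Break down old and new results by trial and sex, since averaging can bury a brief deficit.

Normal performance in naive mice or on reversals would support your claim. Impairment only there would suggest compensation, although reversals add difficulty as well as novelty. The evidence for masking is narrow, so your mice may well be fine. Without either check, tell the reviewer: "After eight previous accelerating trials, fixed-speed performance did not differ detectably; we cannot exclude a deficit offset by practice."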